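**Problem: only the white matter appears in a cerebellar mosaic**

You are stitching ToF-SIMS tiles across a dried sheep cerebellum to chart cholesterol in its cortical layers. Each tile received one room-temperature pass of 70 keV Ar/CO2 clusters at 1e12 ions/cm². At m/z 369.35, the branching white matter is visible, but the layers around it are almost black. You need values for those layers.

Reimage a spare section with water clusters. Ar/CO2 causes little fragmentation, but counts also require efficient ejection and ionisation, so it can miss most grey-matter cholesterol. Even the harsher 40 keV C60 should give more m/z 369.35 in a single pass, although C60 also nearly loses grey matter in some laboratories. These rankings have little replication, so check them before restarting the mosaic. At matched dose, average counts / (dose × area) over about five grey and five white areas per beam, and choose one that clearly shows both.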